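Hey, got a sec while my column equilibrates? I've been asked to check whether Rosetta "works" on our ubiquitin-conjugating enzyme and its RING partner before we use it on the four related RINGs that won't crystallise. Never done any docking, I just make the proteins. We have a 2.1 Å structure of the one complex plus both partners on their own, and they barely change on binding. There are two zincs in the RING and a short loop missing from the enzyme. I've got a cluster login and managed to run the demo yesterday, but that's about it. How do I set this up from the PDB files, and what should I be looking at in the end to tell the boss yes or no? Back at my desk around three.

Dock the two separately solved structures and see whether Rosetta recovers your complex without being shown it. Using the halves of the complex is too easy, as their side chains already fit.

1. In PyMOL, keep one copy of each free protein, remove waters and additives, and retain both zincs. Superimpose them on the complex and save them together, enzyme as chain A, RING and zincs as B. Match residues and numbering in the reference complex.
2. Leave the missing loop if it's well away from the interface. Otherwise, model it first, without copying from the complex.
3. Run docking_prepack_protocol with -partners A_B. Use -auto_setup_metals throughout, and check that the zincs stay coordinated in a ten-model docking trial.
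4. Run docking_protocol with -partners A_B -dock_pert 3 8 -ex1 -ex2aro -nstruct 1000, giving the reference with -in:file:native. This is your local test.
5. For the global test, replace -dock_pert with -randomize1 -randomize2 -spin and make 50,000 to 100,000 models, split across jobs with different seeds. Refine the best distinct poses as thoroughly as the local ones, so the comparison is fairer.
6. Plot interface score (I_sc) against interface RMSD (Irms), and inspect the ten best.

Say yes if the best-scoring cluster is within about 2 Å, clearly beats distant poses, and recurs in an independent run. That yes is provisional, because random starts can miss wrong poses that score even better. If you'll rely on the score to choose between binding sites, get help running Rosetta's replica-exchange docking, which searches harder for them.

If only the local test works, Rosetta can refine a known binding mode but hasn't shown it can find one. That may be enough, since RINGs generally bind E2s in a conserved orientation. If both fail, try the bound halves, where success points to your input conformations.

Before promising anything, repeat with a RING model built from a relative, since your four targets will be models too. I'd also run all five pairs through AlphaFold 3 or ColabFold, which may well be the easier route. Neither approach proves binding, so test the predictions with an interface mutant or two.

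At three, start with the superposition and see where that loop falls.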